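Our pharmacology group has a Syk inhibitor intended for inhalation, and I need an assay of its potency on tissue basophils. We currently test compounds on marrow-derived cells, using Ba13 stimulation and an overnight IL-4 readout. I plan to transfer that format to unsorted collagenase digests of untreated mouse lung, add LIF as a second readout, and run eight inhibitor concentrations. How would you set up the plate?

Switch the trigger to MAR-1, which crosslinks FcεRIα. An inhibition curve needs a response to inhibit, and the anti-CD200R3 antibody Ba13 can give none in digested lung at 1 µg/mL, however well it performs on your marrow cultures. Not every lab sees this, and higher doses remain an open question, so first run both antibodies against their isotypes without compound.

For the potency assay, dispense one million lung cells per well in serum-containing DMEM. Skip IL-3 priming and IgE loading. Preincubate with inhibitor or vehicle, add MAR-1 to 1 µg/mL, and take supernatants 3 hours later. A next-day harvest brings more spontaneous release and can lose the LIF signal altogether.

Include vehicle-treated isotype wells, and accept a plate only when MAR-1 with vehicle clearly exceeds them for IL-4. Calculate percent inhibition as 100 × (stimulated vehicle − stimulated inhibitor) / (stimulated vehicle − isotype), then fit it against log concentration. Check viability too. Report the result as potency in mixed lung cells until purification or depletion establishes that basophils are responsible.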